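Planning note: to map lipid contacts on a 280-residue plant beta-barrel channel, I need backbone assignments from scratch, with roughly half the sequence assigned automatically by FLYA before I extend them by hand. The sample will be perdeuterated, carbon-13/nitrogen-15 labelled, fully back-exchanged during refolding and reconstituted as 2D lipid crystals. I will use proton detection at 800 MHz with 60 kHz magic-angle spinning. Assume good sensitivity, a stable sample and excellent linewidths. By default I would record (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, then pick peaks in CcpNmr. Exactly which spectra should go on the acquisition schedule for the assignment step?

We have three matched pairs of spectra, giving CA, CO and CB shifts for each residue and its predecessor. Full back-exchange removes the worry of invisible membrane-buried amides, and good sensitivity and stability make the long CB transfers practical. What remains is whether we can tell which peaks belong together.

We expect about 270 amides, mostly within 2.5 ppm in proton and 25 ppm in nitrogen. Taking excellent solid-state linewidths as roughly 0.1 and 0.5 ppm, we have about 1,250 resolution elements. Even with an even spread, around a fifth of our amides will have a neighbour within half a linewidth in both dimensions, and over half will have one within a full linewidth. Real shifts cluster, making this worse.

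The carbon dimension separates many of those peaks, but all six spectra are joined through the same amide coordinates. Where two amides coincide, we cannot directly tell which CA goes with which CO or CB. Matching one carbon alone helps little: a tolerance of 0.2 ppm either way across a 12 ppm CA range leaves about nine candidates. We therefore expect ambiguity every few residues, and short fragments are hard to place among similar beta strands. FLYA's global matching will rescue some, but reaching half the sequence reliably looks marginal, although that judgement rests on our estimated linewidths.

Recording CA and CO in the same peak lets us match them as a pair, cutting false candidates roughly tenfold. We can do that by adding an evolution period to transfer pathways already on our list. With non-uniform sampling, the cost is perhaps one to two weeks, which this sample can tolerate.

The six 3Ds alone carry a real risk of stalling the assignment, so we schedule eight spectra: (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, plus 4D (H)COCANH and 4D (H)(CO)CACONH, and give FLYA all eight peak lists together.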